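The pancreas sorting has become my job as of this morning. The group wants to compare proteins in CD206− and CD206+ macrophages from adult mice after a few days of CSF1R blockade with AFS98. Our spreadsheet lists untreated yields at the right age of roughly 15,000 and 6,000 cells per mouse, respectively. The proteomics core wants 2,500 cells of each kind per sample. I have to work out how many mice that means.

I should plan on losing most of both populations, then pilot our dosing before committing animals. Scaling everything by total macrophage loss would hide any difference between them.

The submandibular gland is my warning. Both subsets there need CSF1R to develop, yet brief blockade can hit them unequally. CD11c+CD206− cells fall steeply, while CD206+ results depend on the lab, spanning relative sparing at 0.75–1.4 mg total intravenously and marked loss at 3 mg intraperitoneally. The explanation is untested, and I can't borrow either outcome for pancreas.

A placeholder retention of 0.1 leaves me 1,500 and 600 cells per mouse. With a safety factor of 1.4, I need 3,500 of each. Dividing by yield and rounding up gives three and six mice, so I'll pencil in six per sample.

Next I'll count each population per pancreas in a few treated and isotype animals, and redo the arithmetic with those ratios. Percentages could make survival look like expansion. Either population might end up limiting. I'll also want F4/80 and CD206 staining in sections before I call anything spared.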